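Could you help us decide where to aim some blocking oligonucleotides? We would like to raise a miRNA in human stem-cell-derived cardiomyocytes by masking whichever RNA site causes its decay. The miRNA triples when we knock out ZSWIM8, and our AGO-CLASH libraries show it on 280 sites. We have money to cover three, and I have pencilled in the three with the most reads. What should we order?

Chimeras form when a miRNA is ligated to a bound RNA, so counts track expression, binding and ligation, and poorly predict decay. Your oligonucleotides could end up masking ordinary targets.

Reconsider all 280 sites. Keep UTR or noncoding sites with perfect seeds, no subsequent mismatch run above seven, and at least six consecutive pairs in the miRNA's final 13 nucleotides. Require positive phyloP for both paired segments. Rank by binding energy of the miRNA's 3′ region alone, most negative first. Success varies between labs, so test the best three by site deletion before ordering.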